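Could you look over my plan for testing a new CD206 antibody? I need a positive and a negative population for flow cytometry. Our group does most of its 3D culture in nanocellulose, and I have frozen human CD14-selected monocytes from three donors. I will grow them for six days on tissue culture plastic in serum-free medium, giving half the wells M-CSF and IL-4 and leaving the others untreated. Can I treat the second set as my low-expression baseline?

A hasty review would wrongly blame the culture surface for a high baseline before you have even stained. That concern belongs to phosphorylated nanocellulose, which in serum-free 3D culture makes most human monocytes CD206-positive without added cytokines. Your cells stay on plastic, so it doesn't apply. Expect roughly one in five untreated cells to be positive, and set your gate with a fluorescence-minus-one control. Go ahead as planned, giving 50 ng/mL M-CSF from the start and 20 ng/mL IL-4 on day three, and compare treated with untreated cells within each donor.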